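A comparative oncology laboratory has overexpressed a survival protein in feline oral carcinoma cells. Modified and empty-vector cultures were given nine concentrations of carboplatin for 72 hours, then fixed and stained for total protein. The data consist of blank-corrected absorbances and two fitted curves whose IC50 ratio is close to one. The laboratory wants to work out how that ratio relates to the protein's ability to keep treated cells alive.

Start with what binds the dye. At time t, the treated signal is T(t) = L(t) + D(t), where L comes from lasting survivors and D from attached cells that will die. Carboplatin forms DNA adducts slowly, and damaged cells may arrest for days. A sensitive culture rich in D can therefore match a resistant culture rich in L. Replication cannot subtract D, and another drug's shift reflects that drug's timing. Waiting lets D shrink, potentially uncovering resistance as large as an order of magnitude. The procedure follows from this.

1. Most importantly, run 72-hour and 120-hour exposures together, with matched vector controls, in at least three independent experiments.
2. The untreated signal U is a fair reference only while cells keep growing. Try 2,500 to 5,000 cells per well in 96-well plates, and fix an extra plate at dosing to obtain T0.
3. Longer exposure usually lowers the IC50, so extend the dilutions downward.
4. Fit T/U separately for each line and time. Calculate R = IC50(modified)/IC50(vector) per experiment. Because R is a ratio, find the mean and confidence interval of log R, then back-transform.
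5. Growth differences also accumulate. Under exponential growth, log(T/T0)/log(U/T0) is the treated growth rate divided by the untreated rate. Compare GR = 2^[log(T/T0)/log(U/T0)] − 1 between lines to see whether unequal growth explains a late gap.
6. If R changes with time, confirm with late PARP and caspase-3 cleavage or colony formation after washout. A 72-hour washout arm read at 120 hours helps distinguish longer exposure from later readout.
7. Attach the duration to every R. Overlap at both times supports no detectable effect across those durations.

This account of masking is plausible but untested, and the evidence behind it is limited. Some carboplatin differences do appear by 72 hours, and 120 hours may not suit every line. The paired exposures test the matter in these feline cells.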